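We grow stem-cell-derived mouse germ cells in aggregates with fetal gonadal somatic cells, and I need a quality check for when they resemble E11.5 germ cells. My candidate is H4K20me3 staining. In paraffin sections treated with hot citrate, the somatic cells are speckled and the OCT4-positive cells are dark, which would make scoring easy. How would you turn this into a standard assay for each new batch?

I would not pass batches for being dark. Real E11.5 germ cells retain H4K20me3 at a clearly reduced level, yet routine fixation can make it seem to vanish from them alone. Citrate retrieval does not by itself prevent this, and speckled somatic cells do not exclude it.

Build the assay around extra fixation. Take neighbouring sections, dewax and rehydrate them, and keep your citrate step for both. Before blocking, give one 30 minutes in 4% paraformaldehyde at 37 °C, and give the other ten minutes at room temperature. Stain them together for H4K20me3 and OCT4, and use one exposure throughout. Speckles that emerge after the longer treatment mean that darkness was a false readout.

Also keep some aggregates unfixed, dissociate them, and dry the cells down in fixative and detergent to make nuclear spreads. Divide mean germ cell intensity by mean somatic intensity, and compare that ratio with spreads of real E11.5 gonads.

Whether cultured germ cells share this sensitivity is uncertain, so adopt sections for routine scoring only if they agree with your spreads.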